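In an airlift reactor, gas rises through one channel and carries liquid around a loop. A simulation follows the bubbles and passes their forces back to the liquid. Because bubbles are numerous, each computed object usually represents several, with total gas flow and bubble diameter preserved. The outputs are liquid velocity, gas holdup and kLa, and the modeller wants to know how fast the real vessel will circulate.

If one bubble exerts force f, then N bubbles exert Nf. The solver applies N^n f, where n is the third-law coupling exponent, so the fraction transmitted is N^(n−1). M-Star's customary default, n = 0.5, transmits one seventh at N = 50, roughly halving circulation. Every bubble still contributes area, and slower flow retains gas, so kLa barely changes.

Requiring N^(n−1) = 1 gives n = 1. Set that value and verify velocity against individual tracking. It works at pilot scale, but in industrial vessels the concentrated force can destabilize the run.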